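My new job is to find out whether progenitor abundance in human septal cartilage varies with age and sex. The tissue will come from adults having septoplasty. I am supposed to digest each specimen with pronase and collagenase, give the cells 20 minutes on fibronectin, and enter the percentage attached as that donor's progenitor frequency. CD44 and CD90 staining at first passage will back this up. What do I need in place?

Each percentage will come from counting whatever survives a wash, and in this tissue that is about half the cells. Ordinary chondrocytes probably bind too. An age trend in that number therefore wouldn't establish a trend in progenitors. Nor can the staining rescue it, since unselected cultures also turn mostly positive by first passage.

Other labs' results aren't uniform, so I need my own baseline. I'll count attachment after 20 minutes on both fibronectin and BSA. High counts on fibronectin alone would indicate broad binding, while matching counts would suggest general stickiness.

I'll also grow attached, unattached and unsorted cells from each pilot donor, staining the fresh digest and each first passage. If all three shift together, that points to culture. Then I'll compare their growth, matrix, collagen I and II expression, and differentiation into bone, fat and cartilage, to see whether attachment tracks any useful ability.

I will report the age and sex comparison as "percentage of cells adhering to fibronectin" and take "progenitor frequency" off the spreadsheet.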